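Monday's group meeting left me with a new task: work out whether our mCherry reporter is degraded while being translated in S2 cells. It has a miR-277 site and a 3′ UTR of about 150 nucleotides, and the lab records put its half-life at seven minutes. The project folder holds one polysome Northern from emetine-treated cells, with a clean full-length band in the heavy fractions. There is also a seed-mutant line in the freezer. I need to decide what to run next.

At steady state, intact mRNA dominates a blot because transcription replaces it as fast as it decays. That clean band therefore says little about whether fragments ride on ribosomes, and loading more would leave their proportion unchanged. I need to stop the supply briefly, let existing molecules get partway through decay, and only then lock the ribosomes.

How long should I wait? Full-length RNA falls roughly as 2^(−t/7), with t in minutes. Seven minutes keeps half, while 28 keeps only a sixteenth. I will start with one half-life between the drugs.

At time zero I will add actinomycin D to 5 µg/mL, with no earlier elongation inhibitor. At seven minutes I will add emetine to 100 µg/mL without changing the medium. At seventeen minutes I will harvest and lyse in hypotonic buffer with 0.2% Triton X-100. The cleared lysate goes onto a 15–40% sucrose gradient, and I will probe the fractions separately for the 5′ and 3′ parts of the mCherry coding region. If a nuclease follows ribosomes from the 5′ end, shortened polysomal RNA should appear with the 3′ probe only.

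This schedule has little testing across reporters, so I will also run a three-minute gap and emetine by itself. I will keep whichever best favors fragments over intact RNA while leaving enough to see.

I need three controls. The absorbance profile should look the same with and without actinomycin D. Swapping emetine for five minutes of harringtonine at 2 µg/mL should shift the mRNA toward lighter fractions if its position reflects translation. Finally, the seed mutant should produce far fewer fragments.

When I write this up, I can say where the fragments sediment and which end they lack. I cannot infer their normal abundance or a decay rate, since I will have enriched them on purpose.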